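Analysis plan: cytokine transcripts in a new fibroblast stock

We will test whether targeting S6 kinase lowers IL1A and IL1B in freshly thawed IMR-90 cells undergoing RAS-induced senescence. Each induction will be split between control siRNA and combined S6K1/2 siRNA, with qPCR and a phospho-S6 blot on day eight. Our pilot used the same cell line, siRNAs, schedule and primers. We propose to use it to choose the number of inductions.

In RAS-induced senescence, phospho-S6 does not track S6K's control of inflammatory cytokines. Depleting either kinase can lower cytokines with little change in the marker, while LY2584702 suppresses the marker and lowers IL1A and IL1B only slightly. An inhibitor experiment sized from knockdown data is therefore likely to be too small. Here, both the pilot and the planned experiment use the same siRNAs and endpoints. No effect is being transferred between interventions, so we will use the pilot in the usual way.

1. For each gene and pilot induction, we will subtract the control ΔCt from the knockdown ΔCt, where ΔCt is target Ct minus reference Ct. Technical wells will be averaged first.

2. The mean of these differences will be the planning effect δ, and their standard deviation will be s. An effect recorded as a fractional reduction r converts to cycles through δ = −log2(1 − r).

3. We will run about 9.5(s/δ)² + 3 pairs, giving 80% power at two-sided α = 0.025 per gene. For illustration, δ = 1 and s = 0.6 would require seven pairs. We will round up and adopt the larger of the two genes' requirements.

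4. We will confirm depletion by blotting for both kinases and check that the cells remain arrested. Phospho-S6 will serve as supporting information.

5. We will analyze each gene with a paired t test. The mean difference d and its 97.5% confidence limits will be reported as fractional reductions using 1 − 2^(−d).

Because pilot estimates are imprecise, we will bank enough cells for a few additional inductions and fix the final number before starting. The experiment can proceed with the knockdown effect as its basis.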